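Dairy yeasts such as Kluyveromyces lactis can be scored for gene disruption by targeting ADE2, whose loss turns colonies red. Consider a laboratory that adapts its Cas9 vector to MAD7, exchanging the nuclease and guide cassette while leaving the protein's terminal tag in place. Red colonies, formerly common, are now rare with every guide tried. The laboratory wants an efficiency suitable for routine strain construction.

A nuclear localization signal must be retested when the nuclease changes. In Komagataella phaffii, replacing SV40 with the native Set7 signal can improve MAD7 editing about tenfold, whereas the obvious remedy, host codon optimization, can eliminate it. That ranking is tentative and may not transfer between species. Therefore, fuse the inherited signal and a host-derived signal separately to the C terminus of several MAD7 coding variants. Keep guide and promoter fixed, score 40–70 random colonies per combination, and record yields to flag possible toxicity. Confirm the best pairing at additional genes.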